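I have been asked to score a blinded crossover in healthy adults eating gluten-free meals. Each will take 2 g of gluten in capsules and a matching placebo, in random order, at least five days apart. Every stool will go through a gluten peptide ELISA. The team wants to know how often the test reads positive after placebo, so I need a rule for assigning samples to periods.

Ordinarily I would open period two once stools turned negative, but that could blame placebo for the earlier gluten. After 2 g, peptides often come and go, occasionally returning at about a week after several negative days, at levels resembling a fresh small dose.

I will time placebo-period positives from any preceding gluten dose, using a provisional window of half a day to eight days. Anyone whose placebo positives all fall inside it gets "indeterminate, possible carryover". I will report the placebo rate with those people counted as positive, then as negative.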